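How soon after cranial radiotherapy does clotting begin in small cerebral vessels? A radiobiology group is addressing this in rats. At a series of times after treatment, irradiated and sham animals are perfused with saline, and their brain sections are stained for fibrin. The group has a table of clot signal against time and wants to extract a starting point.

Most people would pick the first rise above shams. However, clot burden in life is M + L, where M is mobile material and L is lodged material. Flushing leaves approximately L. If M rises first, sections stay flat while clotting proceeds, and subtracting shams cannot restore M.

Dating onset therefore requires measuring before perfusion. Film fluorescent fibrinogen in living, unheparinised rats, count moving and lodged aggregates, and find the earliest excess over shams. The loss of M is inferred, so check by perfusing and staining those same brains.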